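When you activate MEK1 with Rbp4:Cre to study motor behavior, you might expect a cortical layer V manipulation in a mouse that tolerates the usual mild food restriction for pellet reaching. Instead, these mutants can sicken and die under that restriction, although the evidence is anecdotal. Whether keeping them above roughly 90% of their initial weight protects them isn't established.

Rbp4:Cre also recombines in the liver. Rbp4:Cre; MEK1(S217/221E) mice reach adulthood, but they have enlarged livers. They also travel less in the open field and spend less time in its center, while performing normally on the rotarod.

Liver disease is an untested guess at the cause of both the low activity and the deaths. The low activity could instead be neural or anxiety-related, which would fit the avoidance of the center. The deaths could reflect disease in any Cre-expressing tissue that progresses regardless of feeding.

Whatever the cause, shortening the fast costs little, so start there. Remove food for only 2-4 hours before a single daily 5-minute reaching session, in mutants and controls alike. Both groups learn the task over five days on this schedule, although it isn't established that it improves survival. Use the same schedule for any lines you intend to compare directly.

To tell whether it is working, track weight, condition and survival in freely fed mutants and littermates at testing age, then begin with a 2-hour fast in healthy animals, with humane endpoints set in advance. Look for stable weight, good condition and enough reaches to score.

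Before interpreting reduced open-field activity, check for liver recombination and weigh livers from scheduled culls. If your conclusion depends on assigning the low activity to layer V, the first thing to try after those checks is a brain-restricted manipulation, such as local viral delivery, though it is untested as a remedy here.

This advice comes from Rbp4:Cre combined with a CAG-driven MEK1(S217/221E) transgene on a mixed background, and the food restriction experience covers only males. Whether it extends to restricted females, other backgrounds, other activating RAS-ERK alleles or other layer V drivers isn't established, so monitor those animals too. Standard mild restriction remains reasonable for Nex:Cre mice carrying the same transgene. They show no clear open-field change and can be tested on 2-6 hours of daily feeding while kept at or above 90% of their initial weight, although their reaching does not improve.

If your Rbp4:Cre mutants stay healthy and reach readily after the brief fast, keep that schedule. If they sicken on it, or even while freely fed, stop fasting them and try younger mice, an unproven option, or brain-restricted targeting.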